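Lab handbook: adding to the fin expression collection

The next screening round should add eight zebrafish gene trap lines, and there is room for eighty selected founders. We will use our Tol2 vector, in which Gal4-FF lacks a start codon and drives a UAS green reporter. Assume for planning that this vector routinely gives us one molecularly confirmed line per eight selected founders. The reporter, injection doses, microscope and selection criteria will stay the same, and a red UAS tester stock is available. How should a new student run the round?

Run the established procedure with the existing vector. Activator choice deserves attention when building a new fusion trap, because in one Tol2 backbone with 14xUAS, Gal4-FF produces far fewer lines than Gal4-VP16, in all likelihood by leaving the reporter too faint. Here the yield of confirmed lines is already known under the conditions you will use. Eighty founders at one line per eight should give about ten, which covers the target.

1. Take plasmid from the verified stock and check the transposase mRNA on a gel. The planning rate depends on having the same construct and intact RNA.
2. Inject at the one-cell stage with the usual doses. Include a small group without transposase, which should stay dark and will reveal any new background.
3. Score at the usual age on the usual microscope. Keeping the selection criteria constant makes these founders comparable with earlier ones.
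4. Raise enough selected embryos to fill the eighty places, allowing for normal nursery losses. Line counts vary by chance, so use the full allocation.
5. Cross each adult to the red UAS tester and examine plenty of embryos, since only part of a founder's germline carries any one insertion.
6. Keep patterns that appear in both green and red. Gene traps make Gal4 and activate both reporters, whereas an enhancer working directly on the vector's reporter gives green only.
7. Identify each trapped gene by 5′ RACE or insertion mapping, then confirm the fusion transcript by RT-PCR. This ties the pattern to a gene.
8. Outcross to single insertions, photograph the fins and freeze sperm, so that each line is documented and secure.
9. Record founders screened and lines confirmed to keep the planning figure current.

Rebuilding the vector would delay a screen that already meets the need. Proceed with Gal4-FF.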